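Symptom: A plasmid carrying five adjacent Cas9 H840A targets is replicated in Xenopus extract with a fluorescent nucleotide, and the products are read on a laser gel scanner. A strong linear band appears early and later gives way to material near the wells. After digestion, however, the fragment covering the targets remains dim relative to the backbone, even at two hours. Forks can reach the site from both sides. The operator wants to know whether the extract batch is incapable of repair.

Reduce the array to one target before blaming the extract. Tandem nickase sites increase collapse but can suppress the synthesis that follows, whichever label you detect. Lingering Cas9 is the suspected obstacle. The disappearing linear band offers no reassurance, since broken molecules can become large products without completing synthesis.

1. Add nickase for the final ten minutes of licensing, with nuclease-dead Cas9 in a parallel reaction. Confirm that the guide does not target your loading control.
2. Measure linear (L) and circular (C) monomers in early, undigested lanes. Collapse is f = 2L/(L + C), although rapid repair lowers this estimate.
3. Recover two-hour products with phenol–chloroform, because columns lose large DNA.
4. Digest, divide the target fragment by a backbone fragment, and divide again by the nuclease-dead ratio.
5. Look for a value above 1 − f/2, allowing for replication efficiency. Single sites are noisy, so plan about six replicates.

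Two or three targets are an untested compromise. If the signal remains at baseline, run a positive control with gel-purified, endonuclease-made tandem nicks, protected from ligation by Tet repressor on flanking operators.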